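# Switch the lights off at the breaker for deuterium imaging

Magnet room lighting can add noise to the receive channels during deuterium spectroscopic imaging at 7T, at about 46 MHz. Switching it off at the main circuit breaker reduces this noise. The normal light switch probably leaves some behind, so simply darkening the room may cost you signal-to-noise ratio (SNR) on already weak metabolite signals.

Use the breaker for deuterium sessions, as follows.

1. Ask facilities staff to identify the main lighting breaker, which may be in the technical room, and everything it feeds. Confirm that you may switch it and that oxygen monitoring, ventilation, the intercom and emergency lighting stay available.
2. Warn the participant about the darkness and close the RF door.
3. Switch the breaker off, even if the lamps are already dark, and confirm that you can still monitor the participant.
4. Leave it off throughout acquisition, including noise prescans, and restore it before bringing the participant out.
5. Scan calibration phantoms with the breaker off too. This is a precaution, because phantom-based quantification assumes similar noise covariance in phantom and participant.

A possible explanation, which has not been established, is that lamp drivers or power supplies stay energised after normal switch-off. Alternatively, other equipment may share the breaker or couple noise into the lighting wiring. The breaker helps either way.

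To use the normal switch instead, check first. With a phantom loaded, usual session equipment running, RF door shut and gain and bandwidth fixed, record deuterium noise without transmitting. Interleave three repeats each of lights on, lights off and breaker off. Compare each channel's noise standard deviation and spectrum. If breaker off beats lights off beyond repeat scatter, keep using it. If they match without interference, the switch suffices. If interference persists throughout, inspect other equipment and shielding. This shows whether the breaker helps, but not why.

The effect is known from one 7T room and head coil at the deuterium frequency. Its impact on metabolite SNR or concentration estimates, and its reach to other rooms, lighting types, field strengths and nuclei, are not established.

Use the normal switch if it passes this check. It is also enough for proton-only sessions where proton noise is confirmed to be at baseline under session conditions. Otherwise, run your deuterium scans with the breaker off.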